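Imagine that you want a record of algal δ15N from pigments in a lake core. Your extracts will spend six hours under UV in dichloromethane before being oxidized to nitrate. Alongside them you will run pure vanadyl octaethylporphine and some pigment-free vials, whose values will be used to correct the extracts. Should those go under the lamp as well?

Yes, they should. If you only wanted that pure compound's δ15N, irradiation would be needless, since 0.05 M persulfate in 0.5 M NaOH converts practically all its nitrogen anyway. But look at its job here. It corrects natural extracts, which keep their UV until splits with and without it agree in yield and δ15N. Those extracts pick up about 0.13 nmol of nitrogen per mL of solvent, and your controls must capture that. So give standards and blanks the same solvent volume, the same six hours and the same digestion.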